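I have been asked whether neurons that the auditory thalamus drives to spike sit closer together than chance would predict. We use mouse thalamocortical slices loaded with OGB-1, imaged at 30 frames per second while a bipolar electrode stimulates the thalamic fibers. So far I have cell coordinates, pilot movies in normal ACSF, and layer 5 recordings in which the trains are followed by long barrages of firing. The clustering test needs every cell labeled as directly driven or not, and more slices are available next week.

The usual way to get those labels is to turn the current down until the barrages stop, but that would lose most of the cells I want. The barrages are UP states, and in auditory slices they often begin at lower currents than short-latency spiking does. The pilot movies cannot supply labels either. Imaging is too slow to separate direct from recurrent spikes, so I would mostly be measuring the clustering of network recruits.

I need new maps with strong input and a suppressed network.

1. I will image over the largest early layer 4 field response, then keep an electrode in layer 5 to identify UP states as sustained multiunit activity (0.5–3 kHz).
2. In normal ACSF, I will raise the current until four pulses at 40 Hz evoke UP states on consecutive trials, probably at 50–100 μA, and image that reference.
3. I will wash in high-divalent ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate.
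4. At the same current, UP states must vanish while the early field potential stays unchanged. This is my evidence that the input survived. If they persist, I will lower the current and recheck both solutions.
5. I will average at least nine trials without UP states and label cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.
6. I will patch a subset, looking for latencies below 10 ms and jitter below 1 ms, confirm recovery on washout, and finish with CNQX plus APV to exclude antidromic cells.

Only then can I compare distances against labels shuffled within layers. High divalents raise spike threshold, so some targets may be missing. The ordering of the two thresholds also rests on thin evidence, and I will check it with an intensity series.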